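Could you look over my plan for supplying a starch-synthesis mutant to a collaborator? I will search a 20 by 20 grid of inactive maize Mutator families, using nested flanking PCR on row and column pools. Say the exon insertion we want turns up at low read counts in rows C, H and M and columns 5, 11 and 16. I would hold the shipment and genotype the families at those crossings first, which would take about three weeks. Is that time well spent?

Yes, genotype first and withhold the family assignment until you have the results. Low counts alone would be a poor reason to reject the site. In these libraries, insertions vary several hundredfold in abundance and about a quarter give just one junction, so a faint site confined to one row and one column can reasonably be called, provided that class holds up in spot checks. Yours would be in three of each. That leaves nine candidate families, of which anywhere from three to all nine could be carriers, and deeper sequencing of the same pools would leave the same nine intersections.

Sow several kernels from each of C5, C11, C16, H5, H11, H16, M5, M11 and M16, since the insertion may be segregating. Pair a primer in the flanking gene sequence with a Mutator terminal-repeat primer, and test each seedling, including a noncarrier and a water control. Sequence a positive product to verify the junction. Check that the positive families account for all three rows and all three columns, and test more siblings along any that remain unexplained. Then send your collaborator seed from a confirmed family.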